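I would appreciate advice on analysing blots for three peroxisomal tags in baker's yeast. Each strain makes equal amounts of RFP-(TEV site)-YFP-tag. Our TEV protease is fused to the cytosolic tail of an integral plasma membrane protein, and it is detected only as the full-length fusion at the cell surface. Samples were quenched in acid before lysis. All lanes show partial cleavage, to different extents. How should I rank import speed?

Comparing cleaved fractions is the usual first move, and it is right here. It becomes unreliable with soluble TEV, which probably enters peroxisomes attached to the reporter and continues cutting, making it necessary to image the released RFP. Your protease is held intact in the plasma membrane, so imported reporter is beyond its reach.

For each lane, divide the cleaved signal by cleaved plus intact signal, and treat the result as approximately k_cut/(k_cut + k_import). With protease levels matched, the tag with the smallest fraction across replicates is the fastest.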